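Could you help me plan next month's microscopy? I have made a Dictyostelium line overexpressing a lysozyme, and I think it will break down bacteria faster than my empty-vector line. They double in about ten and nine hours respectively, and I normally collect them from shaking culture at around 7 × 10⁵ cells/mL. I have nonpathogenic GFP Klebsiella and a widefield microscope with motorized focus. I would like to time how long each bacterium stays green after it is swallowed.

The most useful change is to harvest later, so that your control becomes slower. At your usual density, ordinary amoebae can destroy Klebsiella in 3–5 minutes, and extra lysozyme could hardly improve on that visibly. At 2–5 × 10⁶ cells/mL, the fluorescence half-life can stretch to about 17 minutes with no obvious harm to uptake.

1. Find your density using only the vector line. Test harvests at 0.7, 2, 3.5 and 5 × 10⁶/mL, and take the lowest that gives median survival of roughly 15–20 minutes while cells crawl and eat normally. Commit to it before comparing lines. This step matters because the slowdown is unexplained and known from only one amoeba background and one bacterial strain.

2. Bring both lines to that density together. Seed at target / 2^(t/d), where t is growth time and d is doubling time. To reach 3.5 × 10⁶/mL in 24 hours, for example, start the vector line at 5.5 × 10⁵/mL and the overexpressor at 6.6 × 10⁵/mL. Equal seeding would leave your control denser, which could mimic a lysozyme effect. Count again at harvest.

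3. Wash amoebae and bacteria in pH 6 phosphate buffer with 100 mM sorbitol. Let the bacteria settle, then add about one amoeba for every three.

4. Film for two hours at 30-second intervals. Take five planes 3 µm apart so that a bacterium leaving focus is not scored as destroyed.

5. Track about 30 bacteria per line in each of eight independent experiments, always including the control.

6. Plot Kaplan–Meier curves from engulfment, censoring bacteria still green when tracking stops. For each experiment, take the areas under the curves over 0–75 minutes and calculate 100 × vector area / overexpressor area. Values above 100 mean faster destruction. Use experiments as your replicates.

7. Confirm that controls stayed slow, that differences do not follow harvest counts, and that both lines have similar phagocytosis and macropinocytosis rates.

Report any gain as applying to dense cultures, since sparse ones may behave differently.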